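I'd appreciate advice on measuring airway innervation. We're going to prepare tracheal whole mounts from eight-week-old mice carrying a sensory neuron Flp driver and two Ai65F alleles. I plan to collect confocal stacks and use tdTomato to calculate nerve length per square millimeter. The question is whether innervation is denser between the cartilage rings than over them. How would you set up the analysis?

Most people would threshold the red channel, skeletonize it and add up the lengths. In this tissue, that would also trace blood vessels, many of which express tdTomato in Ai65F mice with no Flp at all. They turn up reliably in tracheal images, though how much length they add is unmeasured. Since vessels are unevenly distributed, they could create the regional difference you are looking for.

First, prepare tracheas from age-matched mice with two Ai65F alleles and no driver. Run them through identical imaging and tracing, with a wild-type trachea for autofluorescence. Structures that also appear in the reporter-only samples cannot be credited to your driver.

Next, stain for CD31 to outline vessels and PGP9.5 to identify axons. Separate them in three dimensions, because nerves often run beside vessels and a flattened mask would erase both.

Also check red and dark neurons in the supplying ganglia for your driver's transcript before equating sparse label with sparse innervation.

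Then compare the two regions using only red, PGP9.5-positive fibers of a kind the controls lack, and call the result labeled nerve density.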